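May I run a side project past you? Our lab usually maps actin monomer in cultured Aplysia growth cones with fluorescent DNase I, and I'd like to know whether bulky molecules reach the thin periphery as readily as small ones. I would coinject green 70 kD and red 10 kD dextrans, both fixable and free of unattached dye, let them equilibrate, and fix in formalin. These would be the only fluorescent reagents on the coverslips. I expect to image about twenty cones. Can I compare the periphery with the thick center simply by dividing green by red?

A hasty reading of the green image would mistake a bright center for accumulation, when the center simply puts more cytoplasm in the light path. Your division takes care of that.

Your lab's monomer maps need more care. In cultured Aplysia growth cones, extracting live cells with detergent removes most peripheral DNase I staining but leaves a larger share in the center. A thickness correction cannot separate that residual from soluble monomer, so those maps call for comparing extracted and fixed-first cells.

Here, however, you apply no stain. Each dye is attached to the very molecule you want to locate, so there is no probe to bind the wrong target. An extracted coverslip would add nothing to your answer.

Image both channels below saturation, keeping the settings constant, and subtract the cell-free background from each. Outline the center and periphery, and divide mean green by mean red in both. Then divide each cone's peripheral ratio by its central ratio. Values below one indicate that the larger dextran is relatively scarce in the periphery. Go ahead with the plain ratio.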